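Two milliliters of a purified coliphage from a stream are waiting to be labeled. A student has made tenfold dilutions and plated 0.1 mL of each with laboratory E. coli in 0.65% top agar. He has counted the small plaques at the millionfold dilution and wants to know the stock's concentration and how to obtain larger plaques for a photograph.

Volume V at dilution d contains TVd infectious particles, where T is their stock concentration. If a fraction f forms visible plaques, the expected count is N = fTVd. Thus N/(Vd) estimates fT.

At 0.5–0.75% agar, f can fall severalfold. Replacing dilute agar with equally dilute agarose can also lower f and shrink diameters twofold or more.

Because T is fixed, changing only the overlay reveals changes in f. Start with 0.3% ordinary agar and, since phages may differ, compare 0.2% and 0.5%. Report the titer where softening stops increasing N. There f has plateaued, though it need not equal one.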